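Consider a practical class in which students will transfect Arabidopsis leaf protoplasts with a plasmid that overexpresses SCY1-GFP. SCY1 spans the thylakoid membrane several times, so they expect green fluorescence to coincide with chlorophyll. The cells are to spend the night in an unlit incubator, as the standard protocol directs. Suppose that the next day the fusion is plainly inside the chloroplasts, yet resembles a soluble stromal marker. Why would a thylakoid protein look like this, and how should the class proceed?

The fusion has completed only part of its journey. In darkness, overexpressed SCY1-GFP is imported into the chloroplast but stalls before associating with the thylakoids. In light it reaches them. An image records a protein's present position, so the customary dark incubation suggests the wrong destination.

The reason is unsettled. Light may provide the proton motive force or ATP required for insertion. Alternatively, the surplus of tagged protein may overload the targeting machinery in darkness, while native SCY1 needs no light at all. The remedy works for this fusion whichever is true.

1. Transfect fresh protoplasts and suspend them in 1 ml of W5 solution. Prepare SSU-GFP as a stromal control and TIC20-mCherry as an envelope marker, because weak overlap with chlorophyll cannot separate those compartments.
2. Incubate for 12 hours under growth chamber lights during the donor plants' day. This is the decisive step, and it raises the fusion's overlap with chlorophyll from essentially none to nearly complete. No optimal intensity has been established.
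3. If the incubation must run overnight, grow the donors on a separate, reversed schedule of 12 hours dark and 12 hours light.
4. Image the cells and spectrally unmix GFP from chlorophyll. Overlap demonstrates association with thylakoids but does not prove insertion.

Giving the original cells five hours of light is a less certain alternative. Protein already made can finish the journey, although the evidence for this is thin. Students can check by illuminating for five hours with cycloheximide, which blocks new cytosolic protein synthesis, and seeing whether the signal moves.

Thylakoid targeting routes differ in their energy needs, so any untested protein should be split into light and dark wells at the same temperature. For SCY1-GFP, the class should repeat the experiment with 12 hours of light and assign the compartment from those cells.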